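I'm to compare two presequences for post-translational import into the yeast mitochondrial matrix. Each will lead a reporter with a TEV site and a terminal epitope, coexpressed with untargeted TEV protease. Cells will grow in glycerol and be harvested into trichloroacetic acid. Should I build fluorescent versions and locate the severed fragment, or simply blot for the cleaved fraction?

I'd be counting on import to end the cutting. That fails if an enzyme can follow its substrate inside, since late cuts then get scored as slow delivery. It probably explains why blots can equate very different peroxisomal tags, and why those need the severed fragment located.

But a passenger has to keep its grip during transit. Peroxisomes accept folded complexes, whereas my reporter must thread through the TOM and TIM23 channels as an unfolded chain. Any bound protease will be left outside, and it has no presequence to get in by itself.

So arrival in the matrix does shelter the site, and new fluorescent constructs are unnecessary. I'll blot at a shared protease level giving partial cleavage and prefer the presequence with the smaller TEV-cleaved fraction.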